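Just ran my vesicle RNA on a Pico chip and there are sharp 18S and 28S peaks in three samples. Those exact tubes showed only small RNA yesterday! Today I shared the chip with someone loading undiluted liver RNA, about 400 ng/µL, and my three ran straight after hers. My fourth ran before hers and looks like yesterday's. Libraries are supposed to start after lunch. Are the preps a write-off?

Almost certainly not. This looks like carryover on the chip: 400 ng/µL is about 80 times the Pico limit, and only the samples run after hers changed. Your tubes should be fine unless liver RNA got into them during loading.

Rerun all four now on a fresh chip with a water blank and no liver RNA. First wash the electrodes two or three times using the cleaning chip with 350 µL of fresh RNase-free water, and let them dry. Allow about an hour, and keep the stocks on ice.

If the peaks vanish, start the libraries as planned. If the blank shows them too, clean the pin set thoroughly and use fresh reagents. If they persist only in those three samples, liver RNA probably reached the tubes, so use untouched aliquots or prepare them again. Size selection won't rescue them, because liver miRNAs would come through.

If you can't rerun in time, I'd go ahead on yesterday's traces, provided only fresh tips entered your tubes. Check the reads for excess miR-122 against the fourth sample, assuming your vesicles aren't liver-derived. Next time you share a chip, ask her to dilute 1:200 and put yours in the first wells.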